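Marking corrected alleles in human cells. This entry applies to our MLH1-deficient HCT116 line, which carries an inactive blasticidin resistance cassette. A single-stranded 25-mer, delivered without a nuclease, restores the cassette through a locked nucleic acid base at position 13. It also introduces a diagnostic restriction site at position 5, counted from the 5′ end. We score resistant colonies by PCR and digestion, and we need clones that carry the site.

1. Order linkages 5–6, 6–7 and 7–8 as phosphorothioates. Otherwise, an apparent endonuclease cut between the changes usually removes the site while sparing resistance.
2. Keep the block directly beside the site. A terminal block misses internal cuts, and one further inward leaves vulnerable bonds.
3. Leave position 5 as ordinary DNA and the other linkages as phosphodiesters, since the protection is needed locally.
4. Digest colonies from protected and plain oligos before scaling up. Expect most protected clones to keep the site, but verify this, because the evidence comes from one mouse reporter.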